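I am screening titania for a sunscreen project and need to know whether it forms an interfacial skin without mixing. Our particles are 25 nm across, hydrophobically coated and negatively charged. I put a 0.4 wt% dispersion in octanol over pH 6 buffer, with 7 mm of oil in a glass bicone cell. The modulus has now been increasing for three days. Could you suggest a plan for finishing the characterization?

First find out whether you are measuring a pile of titania. The interface may repel your particles, but octanol absorbs water, which can make them clump and fall onto it. The bicone cannot tell that pile from a skin. Presaturating the oil could simply start the clumping earlier. The evidence is indirect and comes from silica, so check it for titania.

1. Fill glass vials 7 mm deep with dispersions in dry, partly wet and saturated octanol, and add a fourth with dry dispersion over buffer. Follow cloudiness and supernatant concentration for three days.

2. Convert the mass concentration lost, Δc, to monolayers using N ≈ ΔcH/(0.6ρd), with oil depth H, particle density ρ and diameter d.

3. If wetter samples settle faster, repeat the rheology in dried oil, stopping before appreciable deposit forms.

4. Compare pendant drop tensions with and without particles at several pH values, ideally including positive titania. Lower tension supports adsorption once you exclude impurities, including loose coating.

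Cloudiness and unchanged tension alongside your rising curve would mean probable sedimentation. The particles might still stabilize a vigorously mixed cream.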